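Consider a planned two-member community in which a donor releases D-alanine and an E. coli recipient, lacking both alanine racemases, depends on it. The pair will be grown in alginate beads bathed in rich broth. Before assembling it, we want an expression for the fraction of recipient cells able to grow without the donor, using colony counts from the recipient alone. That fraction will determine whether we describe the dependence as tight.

First, give the fraction a separate value for each medium, f(m). This is necessary because some E. coli dependent on wall precursors form about tenfold more D-alanine-independent colonies on L-form-like agar (LFL) than on LB. LFL combines equal volumes of separately autoclaved brain-heart infusion (75.2 g/L, with 20 g/L agar) and sucrose (200 g/L, with 10 mM MgSO4).

Take washed cells from each independent stationary culture, and count colonies once numbers stabilize. Plating a volume v of original culture with 200 µg/mL D-alanine gives T(m) colonies, so a volume V contains N(m) = T(m)V/v viable cells.

Plating V without D-alanine gives S(m) colonies. Some may be residual growth, so restreak several on selective and supplemented plates, and let q(m) be the share that regrow selectively. Then:

f(m) = q(m)S(m)/N(m).

With no colonies, the Poisson probability exp(−Nf) = 0.05 gives an upper bound of 3/N.

A tightness claim must hold on every medium tested, so it rests on max[f(LB), f(LFL)]. We will report both values, and accept the recipient if that maximum meets our limit and it fails to persist in donor-free beads.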